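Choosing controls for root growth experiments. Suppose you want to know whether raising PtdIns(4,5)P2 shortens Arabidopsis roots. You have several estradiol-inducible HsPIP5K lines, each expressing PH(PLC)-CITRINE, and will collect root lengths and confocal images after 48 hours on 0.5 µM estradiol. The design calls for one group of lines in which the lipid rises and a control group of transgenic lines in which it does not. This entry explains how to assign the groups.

1. Do not assign controls from PH(PLC) images. Under this induction the sensor stays cytosolic in roots while seedling PtdInsP2 rises massively. Active lines could enter your control group and make a real growth effect look unrelated to the lipid.
2. Set up three replicates of three six-day-old seedlings per line for both estradiol and mock treatments. The mock gives each line its own baseline.
3. Match the induction to the growth experiment, because the lipid shift increases with dose and time.
4. Label each sample for about 20 hours with 10 µCi of ³²P-orthophosphate, extract the lipids, and run thin-layer chromatography. Quantify PtdInsP and PtdInsP2 by phosphorimaging, which detects the conversion that the sensor misses.
5. If you want a supporting picture, use PH(FAPP1)-CITRINE. Its loss from the plasma membrane indicates activity qualitatively.
6. Relate root length to seedling lipid levels, since these extracts do not show which membrane holds the product. Place lines with a clear shift in the test group, and accept as controls only those whose lipids match their mock samples.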